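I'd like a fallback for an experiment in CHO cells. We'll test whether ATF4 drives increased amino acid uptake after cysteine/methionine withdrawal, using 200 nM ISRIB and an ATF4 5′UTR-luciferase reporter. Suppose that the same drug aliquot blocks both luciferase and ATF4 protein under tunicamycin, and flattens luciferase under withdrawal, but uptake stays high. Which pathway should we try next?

A dead compound would be the obvious suspect, but the tunicamycin block would exclude it.

The gap is that you would have seen the protein disappear under one stress and merely inferred its disappearance under the other. An indirect gauge can be faithful in one state of the cell and miss a remainder in another, particularly if it has little room to move.

Your gauge is luciferase in starved cells. If it overstates the block, remaining ATF4 could be sustaining uptake, and you would abandon a correct hypothesis.

Starved of these amino acids, HEK293T cells show just that mismatch: ISRIB fully suppresses the reporter but only partly lowers endogenous ATF4. Weak reporter induction may contribute, though the cause is open, and I can only suspect the same in hamster cells.

Before changing pathways, blot ATF4 in fed and starved cultures with and without ISRIB, alongside your tunicamycin pair. Take lysates and luciferase readings when you measure uptake. If ATF4 returns to the fed level, look elsewhere. If it stays intermediate, titrate ISRIB to look for a plateau, and keep ATF4 as a candidate.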